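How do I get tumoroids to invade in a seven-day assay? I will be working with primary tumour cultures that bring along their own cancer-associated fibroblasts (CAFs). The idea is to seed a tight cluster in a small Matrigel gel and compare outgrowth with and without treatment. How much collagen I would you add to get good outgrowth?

Best answer: None. With head and neck cultures, collagen makes such gels shrink and collapse at around five days, which can mimic a treatment effect. No safe amount is known. Let the medium induce invasion: combine equal volumes of complete Endothelial Cell Growth Medium 2 and CAF-conditioned DMEM/F12 with 10% serum. Set 30 µL of pure Matrigel (4 mg/mL) for two hours and spot 5,000 cells on top. That gives those cultures a week of invasive growth on intact gel. For other tumour types, verify stability and invasion first, then run your treatments.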